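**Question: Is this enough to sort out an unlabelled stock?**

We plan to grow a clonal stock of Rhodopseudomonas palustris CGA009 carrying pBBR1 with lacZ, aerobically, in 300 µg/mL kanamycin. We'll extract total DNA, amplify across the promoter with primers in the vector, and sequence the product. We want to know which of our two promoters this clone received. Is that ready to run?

**Best answer**

You are expanding cells that pay to carry something, and any that escape the expense can take over. In yeast with a CRISPR plasmid bearing a repeated promoter, large colonies tend to be poorly edited, probably because they have discarded the editing machinery.

Your culture may well fill with empty cells too. Kanamycin holds pBBR1 with mRFP in this strain, but leaves the lacZ version below one copy per chromosome, probably through weak killing. For measuring activity, you would want gentamicin.

To mislead you, however, those cells would have to contribute to the answer. They offer your primers no plasmid, and cannot turn one promoter into the other. The remaining carriers supply ample template. Keep the kanamycin, run the PCR and sequence it.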